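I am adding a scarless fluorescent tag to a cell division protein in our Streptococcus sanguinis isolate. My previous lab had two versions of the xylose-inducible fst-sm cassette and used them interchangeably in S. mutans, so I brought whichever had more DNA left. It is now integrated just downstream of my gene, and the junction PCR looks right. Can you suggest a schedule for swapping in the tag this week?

A single repressor residue can decide whether these cassettes select in a new species, even when they are indistinguishable in S. mutans. XylR(A7S) is much weaker than XylR(A7T) in S. sanguinis, and in S. gordonii it essentially fails, a thousandfold gap. Few isolates have been checked.

Spend this week sequencing your cassette and comparing it with verified A7T at your insertion site. Titer several clones with and without 1% xylose. Swap in the tag only if xylose cuts counts at least a thousandfold and uninduced growth is normal. If counts barely move, change variants and test a second site.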